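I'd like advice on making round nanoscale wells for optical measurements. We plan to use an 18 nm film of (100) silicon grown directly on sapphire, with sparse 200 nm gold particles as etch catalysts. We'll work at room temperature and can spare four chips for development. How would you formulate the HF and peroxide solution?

Most people would worry first about HF dissolving the support, but sapphire withstands a brief room-temperature exposure.

I'd pay more attention to supplying a reaction that has so little useful work to do. Input beyond what a job requires can start to spoil the result. Bacterial extracts, for instance, lose protein-making activity when the cells are sonicated too hard, possibly because extra debris is released.

Peroxide is the input here, and the job ends 18 nm down. On buried oxide, about 0.15 M makes large gold particles cut lateral slits, under 10 nm wide and up to micrometres long, probably because they can descend no further. Sapphire is also a barrier, so I suspect you could get trenches instead of wells, though that needs testing.

Don't rely on a large excess of HF alone. Borrow the low-peroxide bath that works on oxide: fresh water, 49% HF and 30% peroxide at 160:320:1 by volume, or about 19 M HF and 20 mM peroxide. Give one chip a 10–20 µL drop for a minute, under full HF precautions. You won't have an oxide undercut to judge by, so examine the openings directly by SEM, starting with fields several micrometres wide. If they are elongated, use the next chip to try 10 mM at the same HF.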